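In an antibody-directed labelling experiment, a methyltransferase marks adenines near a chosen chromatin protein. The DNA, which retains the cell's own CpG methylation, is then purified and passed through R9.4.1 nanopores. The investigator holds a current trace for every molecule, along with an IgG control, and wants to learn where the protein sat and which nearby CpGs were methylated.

Each current level arises from several adjacent bases, so a labelled adenine perturbs the signal of a neighbouring CpG. A useful caller must withstand that perturbation. Megalodon's all-context network reports both marks, yet on heavily labelled DNA its CpG discrimination can approach guessing, plausibly because the combined patterns are unfamiliar.

A hidden Markov model compares two explicit hypotheses:

LLR = ln[P(signal | methylated CpG) / P(signal | unmethylated CpG)].

Both may fit imperfectly near 6mA, but the correct one need only fit better. In practice it usually does, even when 6mA is left out of the model. Hence, obtain CpG scores from Nanopolish or nanoHiMe, retain those with |LLR| ≥ 1.5, and read positive scores as methylated.

Adenine evidence becomes more dependable when pooled. Score it separately with nanoHiMe across about 50 bp, adjusting an initial cutoff of 32 against IgG. Matching read identifiers and positions then reunites the marks.

This tolerance is empirical and narrowly tested. To verify it, measure CpG accuracy on amplified DNA given M.SssI, Hia5, both or neither.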